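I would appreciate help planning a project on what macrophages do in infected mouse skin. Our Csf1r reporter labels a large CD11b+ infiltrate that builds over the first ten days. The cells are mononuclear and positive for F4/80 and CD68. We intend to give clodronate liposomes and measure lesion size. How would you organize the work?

I would put most effort into identifying the cells before depleting them. Your description also fits Ly6G+ cells that expand after monocytes have arrived and are unlikely to be their progeny.

First, run a time course into week two with Ly6C and the Ly6G-specific antibody 1A8 added. Among CD11b+ singlets lacking CD19, CD90 and NK1.1, distinguish Ly6C+Ly6G+ from Ly6C+Ly6G− cells, then check your markers in each against fluorescence-minus-one controls. Conventional monocytes/macrophages can account for no more than the Ly6G− share.

Second, seek support from a CX3CR1 reporter, in different animals if both reporters use GFP. Expect signal in monocytes and little or none in the look-alike cells.

Third, compare clodronate and control liposomes with anti-Ly6G and isotype treatments, counting both subsets afterward. Clodronate can remove both, so larger lesions alone would not show that macrophages are protective.

This pattern has been examined in few infections. If your time course finds Ly6G+ cells consistently rare, you can set the issue aside.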